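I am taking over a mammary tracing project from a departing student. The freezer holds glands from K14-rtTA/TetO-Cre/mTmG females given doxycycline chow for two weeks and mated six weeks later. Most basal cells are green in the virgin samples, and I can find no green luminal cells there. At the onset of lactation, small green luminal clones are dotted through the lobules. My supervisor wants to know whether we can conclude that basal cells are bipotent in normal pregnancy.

That conclusion requires Cre to have stopped when the chow was withdrawn. With this driver, luminal cells can recombine during pregnancy without doxycycline, so leak is my leading explanation, and it could cover the whole signal. Neither the clean virgins nor the six-week wait addresses it. Negative K14 staining wouldn't either, because momentary Cre expression leaves a permanent mark.

My first and most important job is to breed females with all three transgenes, keep them off doxycycline for life, and collect them at the same stage and parity as the frozen samples. The evidence for leak is slim and its mechanism unsettled, so I need our colony's rate.

Next I'll score both groups for luminal clones per epithelial area, cells per clone and the fraction of luminal cells labeled. Each mouse counts once. I'll calculate the induced mean minus the never-induced mean, with its uncertainty. Only an excess belongs to induction, and even that could come from a few luminal cells labeled by the chow.

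Then I'll check beside each clone for green basal cells. Finding none would favor recombination within the luminal lineage. Finding some tells me little, since most of our basal layer is green anyway.

If an excess remains, I'll reverse the experiment and label nearly all luminal cells using K8-rtTA, with its own never-induced controls. I'll follow the labeled fraction through pregnancy, keeping ducts and alveoli separate. In normal glands I expect it to hold steady. A fall would support basal input only after I had excluded expansion of luminal cells that missed the label.

Real conversion remains possible, as basal cells can make luminal cells after transplantation or luminal ablation. But today I'll tell my supervisor that our clones probably arose through doxycycline-independent recombination in luminal cells during pregnancy, and that they do not establish bipotency.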